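Dye meant for the surface of virus-like particles can end up almost entirely on a minority of cell-derived vesicles that purify alongside them. The tube glows brightly either way, so the bulk reading greatly overstates labelling of the intended particles. Imaging them one by one reveals which hold the dye.

What I take from this reading is that a total says nothing about how it is divided, and the contributor I care about may be the smallest. That bears on my next job.

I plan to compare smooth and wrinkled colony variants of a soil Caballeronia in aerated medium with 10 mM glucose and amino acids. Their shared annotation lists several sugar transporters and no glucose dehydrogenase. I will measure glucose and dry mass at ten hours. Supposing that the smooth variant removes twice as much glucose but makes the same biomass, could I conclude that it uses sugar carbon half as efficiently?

I would be crediting a whole signal to one contributor. Glucose loss is my glowing tube, and uptake is my intended particle. The vesicles' counterpart could be oxidation to gluconate, which erases the glucose signal while leaving six carbons outside the cell. I might then call a variant wasteful when it has eaten no more than its sibling. Unlike the dye, this can be sorted out in bulk, because the product has its own assay.

So I couldn't draw that conclusion. Burkholderia lacking the same annotation can accumulate plenty of gluconate, in amounts that differ between colony variants, though for Caballeronia I only suspect it. I will measure glucose, gluconate and any 2-ketogluconate in fresh medium and throughout growth, sampling densely as glucose dwindles. Carbon consumed is six times the drop in their molar sum. If conversion explains the gap, the two sums should fall alike.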